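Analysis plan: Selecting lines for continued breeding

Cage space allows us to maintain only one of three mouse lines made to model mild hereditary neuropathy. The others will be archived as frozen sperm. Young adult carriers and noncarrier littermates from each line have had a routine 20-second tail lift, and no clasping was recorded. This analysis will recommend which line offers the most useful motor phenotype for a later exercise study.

Film one six-minute tail suspension per mouse, with no pauses, before archiving any line. The existing scores cannot rank them, because mild disease may leave the legs wide apart for the opening minutes and draw them together only later. Noncarriers should mostly stay wide to the end.

Secure welfare approval, use a rigid support with the underside visible, and release distressed animals. An observer masked to line and genotype will apply predetermined landmarks and sampling times to obtain mean angles between the hindlimbs at 1–2 and 4–5 minutes.

For each line, estimate the carrier-minus-noncarrier difference in the 4–5 minute angle and its confidence interval, counting each mouse once. Use the change from the earlier window to describe progression. Review each minute as well, since these windows have not been widely validated, and check equipment and strain if noncarriers close.

Retain the line with the clearest late narrowing supported by rotarod and nerve conduction findings. Label lines without narrowing by age and test duration, as they may still have or develop neuropathy.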